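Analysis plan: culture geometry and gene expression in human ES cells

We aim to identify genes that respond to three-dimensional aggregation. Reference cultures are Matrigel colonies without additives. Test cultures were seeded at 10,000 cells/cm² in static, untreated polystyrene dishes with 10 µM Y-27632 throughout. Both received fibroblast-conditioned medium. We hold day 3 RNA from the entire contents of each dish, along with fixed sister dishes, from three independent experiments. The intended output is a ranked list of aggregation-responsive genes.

Culture arrangement will be established before expression is modeled. The test condition is expected to yield attached, mostly solitary cells, because sustained ROCK inhibition weakens myosin II-dependent junctions and, in conditioned medium, allows adhesion to untreated plastic. Labeling these samples as aggregates could therefore reverse the interpretation of contact-responsive genes. This expectation has a narrow evidence base and will be checked directly.

Sister dishes will be stained for Oct3/4, Nanog and E-cadherin. For each experiment, we will score about 50–100 cells in at least five areas:

Contact index = Oct3/4-positive cells with linear E-cadherin at shared borders / all Oct3/4-positive cells.

E-cadherin abundance will not serve as a proxy, since it can persist after junctions disappear. Nor will scattering count as evidence of differentiation.

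If test cells are attached and their index falls well below the reference, the contrast will be reported as dispersed versus colony growth, confounded by surface and inhibitor. Studying aggregation will then require new cultures, with about ten million cells per untreated 10 cm dish in unconditioned, inhibitor-free medium.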